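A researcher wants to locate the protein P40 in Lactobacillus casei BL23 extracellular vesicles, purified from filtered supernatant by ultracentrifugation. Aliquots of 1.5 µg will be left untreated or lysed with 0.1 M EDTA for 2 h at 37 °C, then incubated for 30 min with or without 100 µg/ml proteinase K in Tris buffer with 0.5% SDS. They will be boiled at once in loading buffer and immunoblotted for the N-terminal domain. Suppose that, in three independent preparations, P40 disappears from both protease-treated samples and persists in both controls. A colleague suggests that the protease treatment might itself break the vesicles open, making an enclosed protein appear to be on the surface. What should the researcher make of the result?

Let's follow a P40 molecule that starts inside a vesicle. It pellets with the vesicle and stays enclosed in the aliquot that receives no EDTA. Then we add digestion buffer containing 0.5% SDS. That is roughly 17 mM detergent, above its critical micelle concentration and in vast excess over the lipid accompanying 1.5 µg of vesicles. We should expect the membrane to dissolve, releasing P40 to proteinase K, which works well in SDS. Surface P40 meets the same fate. Without protease, either form survives to the blot, so both controls look fine.

Could proteinase K itself open the vesicles? It does not digest lipid and generally leaves sealed bilayers intact, so the colleague's concern holds because of the buffer. We also have no quench, allowing brief digestion as the sample heats in loading buffer, although that is minor beside 30 minutes in detergent.

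We therefore learn that P40 is present and digestible, but cannot locate it, because both samples were effectively lysed. We should repeat the digestion in detergent-free buffer, with a parallel detergent-lysed sample, and stop it with PMSF before boiling. If P40 disappears without detergent while a known luminal protein survives, its N-terminal domain is exposed. If it disappears only with detergent, that supports enclosure.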